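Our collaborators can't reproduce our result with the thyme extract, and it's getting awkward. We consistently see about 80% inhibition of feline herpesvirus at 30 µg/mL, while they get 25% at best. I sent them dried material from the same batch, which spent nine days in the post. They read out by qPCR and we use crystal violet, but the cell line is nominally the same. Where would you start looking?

I'd start with the readout. Crystal violet measures plaques or cell survival, whereas qPCR also counts DNA from inactivated virus and leftover inoculum. Thyme probably acts largely on free virions, so qPCR could understate its effect. Ask them to wash after adsorption, include a time zero sample and harvest at about 24 hours, before surviving virus catches up. Titrating the same supernatants by plaque assay will show whether genomes and infectivity disagree.

Next, compare protocols, especially the order of addition. If you preincubate virus with extract and they treat after infection, that could explain everything. Match the contact time, lighting, multiplicity of infection and serum concentration, since serum binds polyphenols.

Sample preparation comes third. If you sent dried herb, their extraction may differ, and if it was dried extract, it may not have fully redissolved. Agree on one solvent and procedure. Nine days in the post is less worrying unless the material got damp or hot.

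The quickest way to separate these is to swap frozen stocks on dry ice and have both labs test both, in twofold steps from about 120 down to 4 µg/mL, with vehicle and cytotoxicity controls. If the difference follows the stock, compare HPLC profiles. For alcoholic extracts, also quantify pheophorbide A at 650 nm, since traces of this chlorophyll breakdown product can inactivate enveloped viruses. That may not hold in your assay, so test the pure compound at the level each stock delivers. If the difference follows the lab even with matched methods, test for mycoplasma and exchange cells and virus.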